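A hasty reader would conclude that Latrunculin A leaves fluid uptake alone, since treated fly cells can hold as much fluorescent dextran as controls after a long pulse. In fact the drug slows both entry and exit, and the two changes cancel.

Surface staining can likewise mislead about fat uptake. Among chilled mouse abdominal macrophages, the subset displaying less of the transporter CD36 takes up more fatty acid, possibly by drawing on transporter held inside. Both mistakes come from treating an amount in one place as a rate.

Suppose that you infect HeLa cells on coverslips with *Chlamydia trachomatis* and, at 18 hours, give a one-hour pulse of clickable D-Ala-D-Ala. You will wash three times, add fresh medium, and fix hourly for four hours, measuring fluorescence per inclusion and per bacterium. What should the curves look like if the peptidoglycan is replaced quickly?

These curves also record amounts, which reveal loss only if nothing is being added. Wall label, like dextran, is a balance of entry and exit. Like the surface stain, it also omits a pool, here the probe retained after washing, which keeps entering the wall. Expect a flat total, with signal per bacterium halving each generation. That looks like a stable wall diluted by growth, although with synthesis blocked most label goes in about half an hour.

A shorter pulse rescues the dextran assay, but here entry outlasts the pulse, even against excess unlabeled D-Ala-D-Ala. You have to stop incorporation.

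1. Confirm that 125 µM MP265, a reversible MreB inhibitor, prevents labeling when given with the probe.
2. Chase with inhibitor or vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
3. Exclude lysis, and report the decay of integrated fluorescence per inclusion as loss during synthesis arrest.
4. In spare wells, remove the inhibitor after an hour and fix after 30 and 60 minutes in probe-free medium. Returning label reveals the reservoir.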